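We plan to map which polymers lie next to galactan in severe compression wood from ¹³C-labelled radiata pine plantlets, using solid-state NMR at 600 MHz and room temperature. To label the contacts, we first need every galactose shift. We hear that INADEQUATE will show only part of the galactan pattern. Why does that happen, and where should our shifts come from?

Compression and opposite wood share cellulose signals but differ greatly in galactan, so subtraction exposes the galactose pattern. INADEQUATE probably struggles because this galactan is partly rigid and disordered, although cellulose overlap could explain much of the trouble. The fix is the same either way.

Record identical cross-polarisation proton-driven spin diffusion spectra of both labelled tissues with 30 ms mixing. At 78.5 and 69.5 ppm, subtract the opposite-wood slice, initially scaled to match cellulose at 89 ppm. Vary that scale, and label your contacts using only complete galactose patterns that stay put.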